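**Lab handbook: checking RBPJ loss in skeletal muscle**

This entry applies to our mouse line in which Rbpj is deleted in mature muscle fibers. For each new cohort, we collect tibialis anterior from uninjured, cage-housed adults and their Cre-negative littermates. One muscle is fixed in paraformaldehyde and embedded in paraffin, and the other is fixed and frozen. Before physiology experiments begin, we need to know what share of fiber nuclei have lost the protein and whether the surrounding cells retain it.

1. **Use an antibody to total RBPJ.** Cell Signaling's rabbit monoclonal D10A4, also sold as anti-RBPSUH, is one option. This choice matters most. Rat clone T6709 behaves as a readout of Notch activation and hardly stains unstressed heart, where the protein is present. Quiet muscle fibers could likewise look deleted in every mouse.

2. **Check the clones on our tissue.** The evidence comes chiefly from chromogenic heart staining, and other groups have had mixed results. Stain consecutive control sections with each clone, and include Notch-activated tissue for T6709. Nuclei that stain only with D10A4 suggest that the same problem applies here.

3. **Mark the fibers.** Combine mouse anti-α-actinin with wheat germ agglutinin and DAPI. The different host keeps the marker distinct from rabbit anti-RBPJ. Exclude ambiguous peripheral nuclei, which may belong to satellite cells.

4. **Retrieve the antigen.** Fixation can mask it, so heat paraffin sections at pH 9. Frozen sections need their own pilot, with and without heating.

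5. **Block and add primaries.** Use 5% BSA to reduce background, then incubate overnight at 4°C. Dilute anti-RBPJ 1:300 initially, and titrate toward 1:2,000 with amplification, which also raises background.

6. **Detect the signal.** Give fluorescent or peroxidase-linked secondaries one hour at room temperature. Process the genotypes together so that they are comparable.

7. **Inspect before counting.** Look for distinct nuclei and faint cytoplasm in controls. Interstitial cells should stay positive in knockouts, proving that the slide stained. If controls are empty, read the clone name on the vial before adjusting anything, since stronger detection is no dependable cure for the wrong antibody.

8. **Calculate the loss.** Under the condition that best distinguishes the genotypes, use 1 − (positive fraction of knockout fiber nuclei ÷ positive fraction of control fiber nuclei). A raw count of negatives would treat every missed nucleus as a deletion.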